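Malate in a maize leaf fed carbon-13 dioxide takes up label until it levels off. That plateau overstates the malate engaged in photosynthesis, probably because other malate slowly acquires label too.

Similarly, bacterial protein surviving an enzyme wash of cultured cells is scored as injected. Yet protein in swallowed bacteria also survives, possibly explaining why some cells seem to receive more.

Both readings admit unintended contributors.

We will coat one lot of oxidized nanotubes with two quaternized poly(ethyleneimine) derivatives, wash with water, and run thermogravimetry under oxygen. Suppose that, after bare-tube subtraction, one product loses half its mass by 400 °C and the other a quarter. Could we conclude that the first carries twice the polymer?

Here too, a sum stands in for one of its terms. Extra terms raise it, and unequal extras distort comparisons.

- The plateau and surviving protein correspond to mass lost.
- Photosynthetic malate and injected protein correspond to polymer.
- Other malate and swallowed protein correspond to nanotube carbon.

Both loadings could therefore be high, and their ratio wrong. Polyamine-coated tubes seem to combust alongside the polymer while bare ones remain stable, so the subtraction can leave a two- to threefold overestimate.

Compare the products by nitrogen elemental analysis. Measure both, washed and dried, along with the starting tubes and each neat derivative. Calculate each polymer fraction as (N_coated − N_tubes)/(N_polymer − N_tubes), using that product's own derivative, and only then take the ratio.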